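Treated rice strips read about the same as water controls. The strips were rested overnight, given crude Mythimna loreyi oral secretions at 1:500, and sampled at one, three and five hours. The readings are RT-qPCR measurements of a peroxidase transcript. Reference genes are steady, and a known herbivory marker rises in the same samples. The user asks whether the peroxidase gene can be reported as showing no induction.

These values arise from fluorescence during amplification of cDNA made from purified leaf RNA. Crude secretions cause false negatives when they enter a luminol reaction and suppress its light, which is when dialysis is needed. This measurement involves no luminol, and crude material is suitable for gene expression work. The rising marker also shows that the tissue responded. Keep the preparation as it is, normalize to the reference genes, and compare biological replicates with their time-matched controls. Report no detectable induction at this dose and these times.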